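Anyone grinding dried root would assume that the fastest setting makes the finest powder. Yet in a liquid-nitrogen mill with a magnetically driven impactor, top speed can give coarser powder than a middling rate. Possibly the field reverses before the impactor finishes its stroke, so every blow lands weakly.

An enzymologist meets a similar surprise when restarting a stalled copper enzyme that cuts cellulose. The reaction needs ascorbate, but adding more along with fresh enzyme can yield less than enzyme alone, probably because peroxide forms and damages it. The mechanisms are unrelated. The common thread is an input that both drives the work and, in excess, undermines it.

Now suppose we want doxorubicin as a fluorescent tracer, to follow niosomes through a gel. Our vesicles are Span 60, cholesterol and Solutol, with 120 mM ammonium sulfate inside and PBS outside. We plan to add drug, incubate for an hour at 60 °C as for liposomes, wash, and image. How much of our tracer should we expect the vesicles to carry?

Notice that we picked a forceful setting with no gentler comparison, so we could already be beyond the peak. Temperature corresponds to the mill's rate, or the extra ascorbate. The vulnerable component, like the enzyme, is the gradient that accumulates drug. Expect only a minority of the tracer to load, and don't blame the vesicles' capacity.

The analogies can't tell you the right conditions. You have to know that these niosomes load better at room temperature than at 60 °C, apparently because heat dissipates their gradient, and that pH 9 Tris outside roughly doubles measured entrapment over PBS. So exchange into 0.1 M Tris, add one volume of 1 mg/mL drug to nine of vesicles, and leave them unheated in the dark for about an hour. Expect 55–70%. Run Tris-filled vesicles alongside, because part of that uptake happens with no gradient at all.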